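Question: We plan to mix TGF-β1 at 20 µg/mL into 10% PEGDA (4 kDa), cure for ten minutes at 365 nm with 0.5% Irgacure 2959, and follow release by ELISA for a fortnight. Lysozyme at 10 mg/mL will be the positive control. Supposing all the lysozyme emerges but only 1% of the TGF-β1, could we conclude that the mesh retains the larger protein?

Best answer: Your two cargoes pass through the same reactive step at concentrations five hundredfold apart. When a process ruins a limited amount of material, the abundant sample looks untouched while the scarce one is wiped out.

Curing radicals probably do this to TGF-β1, by damaging or anchoring it. Light plus initiator abolishes its ELISA signal, and even a looser 20 kDa gel releases under a tenth. Your result therefore wouldn't establish sieving, and you could be mistaking lost protein for a reservoir.

Assay TGF-β1 at 20 µg/mL after illumination with and without initiator. For delivery, cure protein-free gels, wash for five days, sterilise, rinse, and soak in five volumes of roughly 2 µg/mL cytokine for 24 hours at 37 °C. Include 5% of the anionic comonomer sulfopropyl acrylate in the cure. It stretches IL-4 release over weeks, though you will need your own curve for TGF-β1.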